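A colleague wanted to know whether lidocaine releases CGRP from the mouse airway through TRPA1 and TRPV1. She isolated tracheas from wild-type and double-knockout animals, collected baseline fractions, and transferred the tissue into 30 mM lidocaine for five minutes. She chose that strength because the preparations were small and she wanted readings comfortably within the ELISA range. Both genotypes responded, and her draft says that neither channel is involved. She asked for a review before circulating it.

Most people would reach for more agonist when tissue is small, but with lidocaine this can change the mechanism being measured. In mouse sciatic nerve, 10 mM evokes release that almost vanishes when either channel is missing. At 30 mM, wild-type nerves release less and knockouts release more, through a channel-independent route that relies partly on internal calcium stores. Her result therefore shows that the channels can be bypassed, without excluding a role for them.

She should repeat with fresh tracheas at 10 mM, using 2.71 mg/mL anhydrous lidocaine hydrochloride in gassed synthetic interstitial fluid at pH 7.4. Each should receive one five-minute stimulus, with the preceding baseline subtracted and genotypes compared by Mann–Whitney test. If detection is marginal, she can reduce the bath volume.

The nerve evidence does not establish the right concentration for trachea. She should look for one at which wild-type tissue responds and double-knockout tissue does not. With spare tissue, she can also try calcium-free fluid, where continued release would suggest a route other than calcium influx.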